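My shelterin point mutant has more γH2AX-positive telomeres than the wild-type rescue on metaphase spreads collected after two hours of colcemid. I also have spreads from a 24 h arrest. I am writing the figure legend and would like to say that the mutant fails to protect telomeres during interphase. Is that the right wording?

Score untreated interphase nuclei before you write that. Two-hour foci reflect interphase damage only while mitotic deprotection keeps its usual lag of roughly four hours, and one substitution in TRF2 can apparently shorten it.

Compare mutant with wild-type rescue in nuclei, and separately in spreads, confirming that knockdown alone raises nuclear foci and rescue suppresses them. Extra nuclear foci in the mutant mean that some metaphase damage may be inherited. Normal nuclei alongside your raised 2 h count indicate accelerated mitotic deprotection. Until you know which applies, leave the origin unstated.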